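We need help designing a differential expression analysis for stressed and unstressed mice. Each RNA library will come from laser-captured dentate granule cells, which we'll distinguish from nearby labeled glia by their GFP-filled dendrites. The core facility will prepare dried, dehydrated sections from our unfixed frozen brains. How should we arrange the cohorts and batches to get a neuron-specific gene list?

Your gene list depends on seeing GFP-filled dendrites in unfixed sections, and soluble GFP vanishes from fresh-frozen mouse brain after air-drying, ethanol and xylene. Settle the label before scheduling cohorts. Use a direct transmembrane fusion, eNpHR3.0-YFP or ChR2-YFP, whose surviving outlines distinguish granule cells from non-neuronal cells. Label about 10% of granule cells and inspect a slide prepared by the core, since a fixed pilot can mislead. These functional proteins may affect transcripts, so give both groups the same construct. Then balance the groups across batches and treat each mouse as one replicate.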